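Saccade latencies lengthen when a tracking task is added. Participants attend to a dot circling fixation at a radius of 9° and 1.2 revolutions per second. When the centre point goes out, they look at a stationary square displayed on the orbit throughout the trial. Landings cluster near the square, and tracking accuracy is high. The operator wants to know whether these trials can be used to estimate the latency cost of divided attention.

Use the trials as planned. Fast orbits are a concern when the saccade is aimed at the revolving object itself, because it then falls short and misrepresents that object's position. Here the goal is a stationary square, which largely preserves normal amplitude, so no extra speed ceiling is needed. Keep the present rate, which is within the usual attentional limit. Exclude blinks and anticipations as usual, then compare each participant's latency with and without tracking, using the same display. Read the endpoints as responses to the square.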